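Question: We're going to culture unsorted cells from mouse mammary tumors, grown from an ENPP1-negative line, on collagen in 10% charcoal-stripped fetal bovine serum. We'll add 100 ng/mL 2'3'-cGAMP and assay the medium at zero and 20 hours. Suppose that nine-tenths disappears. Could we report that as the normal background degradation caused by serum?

Best answer: You would be crediting a treated material with an activity known from its untreated source. Such an activity may be absent even when most of the protein remains, and then whatever really did the work goes unnoticed.

Ordinary serum does degrade cGAMP, through soluble ENPP1. But yours is stripped, and your unsorted cultures probably contain macrophages, which can express ENPP1 even though the cancer line doesn't. Calling the loss background could hide real cellular degradation.

Stripped fetal bovine serum can lack the hydrolyzing activity, so most added cGAMP should survive overnight unless cells provide the enzyme. This is an unexplained observation on one commercial product, so you need cell-free wells of your own lot before concluding anything.

Calculate recovery as final over starting concentration. Cell-dependent loss is one minus the ratio of recovery with cells to recovery without them. If the cell-free wells lose much cGAMP, suspect the lot. If only the cultures do, exclude carryover of ordinary serum from tissue preparation, then test whether an ENPP1 inhibitor, added 30 minutes before the cGAMP, restores recovery.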